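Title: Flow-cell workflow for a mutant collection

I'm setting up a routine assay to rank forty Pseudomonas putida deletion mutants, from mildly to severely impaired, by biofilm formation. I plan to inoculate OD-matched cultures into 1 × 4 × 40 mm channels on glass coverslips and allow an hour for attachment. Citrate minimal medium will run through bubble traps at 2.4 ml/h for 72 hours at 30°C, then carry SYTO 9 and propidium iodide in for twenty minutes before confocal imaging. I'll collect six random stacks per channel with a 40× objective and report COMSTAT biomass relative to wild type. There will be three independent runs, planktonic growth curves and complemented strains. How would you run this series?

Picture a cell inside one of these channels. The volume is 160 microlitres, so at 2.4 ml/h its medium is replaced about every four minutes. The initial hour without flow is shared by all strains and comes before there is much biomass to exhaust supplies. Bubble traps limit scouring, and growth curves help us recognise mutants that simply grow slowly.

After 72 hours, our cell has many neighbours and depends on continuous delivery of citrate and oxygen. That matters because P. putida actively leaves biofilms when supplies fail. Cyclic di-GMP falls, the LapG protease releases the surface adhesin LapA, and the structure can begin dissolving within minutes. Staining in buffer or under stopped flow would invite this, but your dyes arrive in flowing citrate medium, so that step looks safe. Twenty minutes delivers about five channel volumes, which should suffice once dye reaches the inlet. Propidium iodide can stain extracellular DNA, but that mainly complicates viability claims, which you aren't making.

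Now suppose our cell belongs to a mutant that cannot stick, and is simply lying on the glass in a clump. What would remove it before imaging? The mean velocity is only about 0.17 mm per second, and a micrometre above the surface it is around a micrometre per second. The wall shear, roughly 1 mPa, may well leave that clump in place, and the dyes arrive at the same gentle rate.

Alive or dead, it will stain, and COMSTAT will count it as biofilm. The weaker the strain, the larger the share of its signal that such material could represent. If a mutant reads a fifth of wild type and half of that is loose, a tenfold defect appears fivefold. Neither replication nor complementation would correct this, and the severe end of your ranking could be compressed or reordered.

I would flush every channel identically at a higher flow before staining, using complete citrate medium at 30°C so that the cells stay fed. Set the strength beforehand on spare wild-type channels, where retained biomass should level off with the structures intact. Then stain at the growth rate and rank what stayed attached.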